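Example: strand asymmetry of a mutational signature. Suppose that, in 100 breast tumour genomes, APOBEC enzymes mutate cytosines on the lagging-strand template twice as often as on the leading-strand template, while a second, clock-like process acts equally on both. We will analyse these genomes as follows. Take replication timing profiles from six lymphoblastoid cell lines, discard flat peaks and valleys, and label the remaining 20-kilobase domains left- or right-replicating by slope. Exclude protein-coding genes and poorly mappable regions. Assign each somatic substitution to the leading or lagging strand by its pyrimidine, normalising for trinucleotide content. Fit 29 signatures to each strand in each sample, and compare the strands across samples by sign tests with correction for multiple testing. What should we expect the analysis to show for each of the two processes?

Let's draw a fork moving right. The top strand, written 5′ to 3′ from left to right, is the lagging-strand template, and for a fork moving left it is the bottom strand. APOBEC damages cytosine, so assigning mutations by their pyrimidine tracks the damaged strand. With perfect fork labels, we would recover 2:1 for APOBEC and 1:1 for the clock-like process.

Our labels are imperfect, though. We are borrowing lymphoblastoid timing for breast tumours, and even a correctly measured slope gives only the predominant fork direction. How much does that cost? If, as a rough illustration, 80% of forks travel the way we assigned, the apparent lagging rate is 0.8 × 2 + 0.2 × 1 = 1.8, and the leading rate is 1.2, giving 1.5. At 70% we get about 1.3. To erase the effect, our labels would have to be little better than chance, which is unlikely because much of replication timing is shared between tissues and we have discarded the ambiguous flat regions. For the clock-like process, mixing equal rates leaves them equal.

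Could fitting 29 signatures leak APOBEC's asymmetry into the other process? Some misallocation is possible in heavily mutated tumours. However, APOBEC's TCA and TCT peaks are distinctive, both from CpG deamination and from a broad clock-like spectrum, so we expect little leakage. Base composition and transcription are largely handled by the normalisation and gene mask.

We should therefore see a clear lagging-strand excess for the APOBEC signatures in most tumours with appreciable APOBEC activity, and a significant sign test after correction. The measured ratio will probably be below the true twofold, roughly 1.3–1.6. The clock-like signature should scatter around equality, with no significant strand preference.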